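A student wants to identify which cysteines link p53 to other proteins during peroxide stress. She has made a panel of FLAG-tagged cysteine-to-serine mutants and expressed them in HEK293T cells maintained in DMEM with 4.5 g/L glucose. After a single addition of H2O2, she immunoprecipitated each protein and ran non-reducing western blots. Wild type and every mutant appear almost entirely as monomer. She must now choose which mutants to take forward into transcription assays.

**Can these blots rule out any cysteine?**

No. A mutant can only lose a complex that wild type forms. In high-glucose HEK293T cultures, a peroxide bolus yields almost no p53 complexes, whereas low-glucose cultures give about as much as diamide does. Glucose probably supplies NADPH for rapid disulfide removal, although this explanation is untested.

**What should she change before choosing mutants?**

She should both grow and treat the cells in 1 g/L glucose DMEM, piloting overnight against several days of adaptation. Moving high-glucose cells into PBS just for treatment does not recover the signal. She should sample early, block thiols with N-ethylmaleimide before lysis, and run immunoprecipitates with and without reductant.

**When is the panel interpretable?**

Wild type must first show peroxide-induced high-mass bands that collapse on reduction. Because the glucose effect rests on limited blots of tagged p53, she should check both media, each with untreated and diamide controls (about 200 µM, 15 minutes). Comparably expressed mutants that then lose a band are her candidates.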